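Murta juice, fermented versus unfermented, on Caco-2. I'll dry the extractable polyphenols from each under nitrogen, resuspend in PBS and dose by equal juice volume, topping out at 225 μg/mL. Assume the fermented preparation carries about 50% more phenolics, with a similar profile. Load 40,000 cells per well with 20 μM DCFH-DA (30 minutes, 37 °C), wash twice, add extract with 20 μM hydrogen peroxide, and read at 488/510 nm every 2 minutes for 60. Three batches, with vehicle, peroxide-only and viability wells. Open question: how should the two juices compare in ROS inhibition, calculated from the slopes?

DCFH-DA enters cells, loses its acetate groups and becomes fluorescent when oxidised. The slope therefore tracks the oxidation rate, which phenolics lower by intercepting oxidants. Inhibition is 100 × (1 − extract slope/peroxide-only slope), after subtracting background.

Could the extracts simply quench the fluorescence? Contact quenching would need high concentrations beside the probe, but the probe is preloaded inside cells and most of the extract stays outside. Most phenolics absorb in the ultraviolet, well away from 488/510 nm. Anthocyanins do absorb there, but they are only part of a dilute extract in a few millimetres of liquid. Any dimming should be small and unlikely to change the ranking.

Dosing by juice volume preserves the fermented preparation's extra phenolics, and with a similar profile it should behave like a 1.5-fold dose of the unfermented one. Both should inhibit dose-dependently, with the fermented juice giving shallower slopes and greater inhibition. It should match the unfermented juice at roughly two-thirds the volume, with the gap narrowing at the top doses if inhibition plateaus.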